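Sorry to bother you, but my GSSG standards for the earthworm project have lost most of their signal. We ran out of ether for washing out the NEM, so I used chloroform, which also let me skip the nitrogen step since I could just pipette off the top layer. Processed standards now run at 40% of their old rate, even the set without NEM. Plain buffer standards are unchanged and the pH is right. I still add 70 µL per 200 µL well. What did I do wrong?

Most likely, dissolved chloroform is inhibiting the reductase. The top layer retains some, which matters when it makes up 35% of the well. Your NEM-free set rules out NEM as the main cause.

- Spin, transfer the top layer cleanly and gas it with nitrogen in the hood for about ten minutes. This may restore the rate, so compare it with an ungassed portion, correcting for evaporation. Recovery confirms chloroform.
- Better, switch to 1-octanol, which barely dissolves in water and needs no nitrogen. Shake three times with five volumes for two minutes (four times for 10 mM NEM), spinning and discarding the upper layer. Recheck pH and spike recovery. Avoid dichloromethane and ethyl acetate, which also inhibit.
- If it stays slow and you use TCA, suspect that next. Chloroform removes it poorly, and it can inhibit even at the right pH. Fresh GSSG spiked into a gassed, processed blank would also run slow.

Dropping to 20 µL helps with either inhibitor, if sensitivity allows. Otherwise, go back to ether and nitrogen. Always process standards and samples identically.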